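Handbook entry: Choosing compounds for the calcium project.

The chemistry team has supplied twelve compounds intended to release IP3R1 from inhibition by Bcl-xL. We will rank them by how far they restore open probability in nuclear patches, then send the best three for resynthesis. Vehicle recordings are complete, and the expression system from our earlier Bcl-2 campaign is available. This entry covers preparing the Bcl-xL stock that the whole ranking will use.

A recording can show rescue only if the protein inhibits first, and limited evidence indicates that Bcl-xL needs its C-terminal anchor for this.

1. Express all 233 residues, because Bcl-2's tolerance of anchor removal does not transfer.
2. Verify the tail by intact mass, because clipping during production escapes ordinary gels.
3. Require protection of liposomes from activated Bax at tens of nanomolar, because stable, folded protein can still be inactive.
4. Confirm channel inhibition against vehicle before ranking anything, or every compound may look useless.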